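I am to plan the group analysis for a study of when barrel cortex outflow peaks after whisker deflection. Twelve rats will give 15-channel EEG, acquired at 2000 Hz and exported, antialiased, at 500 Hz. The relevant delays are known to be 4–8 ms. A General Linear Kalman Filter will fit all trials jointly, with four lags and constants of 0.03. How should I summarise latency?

Pooling trials makes this filter agile, and an agile model with many coefficients can chase noise. At 2000 Hz I would need 16 lags, and false links could obscure the driver whose peak I am timing.

But the filter will see 500 Hz data. Four lags cover the longest delay, the shortest still spans two samples, and 0.03 suits that rate. These are the conditions in which joint fitting is appropriate, and its promptness serves a question about timing. I will keep it, take one peak latency per rat, and report the mean with a 95% interval bootstrapped across rats.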